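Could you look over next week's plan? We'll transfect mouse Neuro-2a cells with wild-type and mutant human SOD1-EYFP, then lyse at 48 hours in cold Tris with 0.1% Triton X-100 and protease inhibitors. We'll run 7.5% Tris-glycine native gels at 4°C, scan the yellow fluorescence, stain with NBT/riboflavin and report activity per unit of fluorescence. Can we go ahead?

People usually ask about degradation, but your inhibitors and cold handling cover that. I'm more concerned that you will recognise your protein's activity solely by where it lands, when the cells supply a near twin. Coincident bands read as one, under the name that you expect. Plant geneticists get caught when a related locus gives a PCR band of the expected length, and they record an intact gene that isn't there.

Your twin is mouse SOD1. The scan would look clean even while host activity padded the stain, and your weakest mutants would seem less defective.

SOD1-EGFP migrates too close to mouse SOD1 on these gels for sound densitometry. I can only suspect this of EYFP, but the tags are very similar. Run a pilot with untransfected cells and an inactive G85R fusion, and look for clearing where your fusions fluoresce. If there is any, switch to SOD1-tdTomato, which resolves in NSC-34 lysates, and repeat those controls. Your present constructs would still serve for imaging and denaturing immunoblots.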